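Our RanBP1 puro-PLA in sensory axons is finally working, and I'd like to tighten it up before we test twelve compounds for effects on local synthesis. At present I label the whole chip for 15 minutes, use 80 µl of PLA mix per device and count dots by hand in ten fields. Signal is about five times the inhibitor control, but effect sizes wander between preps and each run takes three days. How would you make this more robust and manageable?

First, restrict puromycin to the axon compartment and shorten the pulse to 5 to 10 minutes. Fast transport can cross even 750 µm grooves within 15 minutes, so with whole-chip labelling, a compound affecting somatic synthesis or transport could look like a local hit. Keep your current concentration, hold the soma side about 50 µl fuller, fix immediately, and confirm that cell bodies stay dark by anti-puromycin staining. Apply compounds on the axon side too. Pilot this once, as your fivefold window may shrink. Crossover may be small for a soluble protein like RanBP1, so measure it in the pilot by counting axonal puncta in sister chips labelled only on the soma side, with the axon side fuller.

To control drift, treat each prep as a block, with two vehicle chips and an anisomycin control (40 µM, 30 minutes beforehand and throughout). Express results relative to that prep's vehicle, and use at least three independent preps as your replicates. Fix the culture age, NGF concentration, DMSO level and antibody lots, and stagger chips so that pulses are identical. If all twelve won't fit, run randomised sets of four to six, each with controls.

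Replace hand counting with a Fiji or CellProfiler pipeline that counts puncta within a βIII-tubulin mask and divides by axon area, since varying axon density may explain much of the wander. Choose fields in the tubulin channel at a fixed distance from the grooves, keep settings constant, and check the pipeline against a few hand counts.

You can probably halve the PLA mix by emptying the reservoirs and loading 30 to 40 µl on the axon side in a humid box, but compare it with 80 µl first. Fixed chips keep for several days in PBS at 4 °C, so batch them, incubate primaries overnight and finish PLA the next day.

Screen at one non-toxic dose, then take hits into dose responses alongside total puromycin staining and β-actin puro-PLA to distinguish selective effects from general inhibition. If chips are limiting, screen explants with cell bodies removed before labelling and confirm hits in chips, since cutting itself stimulates RanBP1 translation.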